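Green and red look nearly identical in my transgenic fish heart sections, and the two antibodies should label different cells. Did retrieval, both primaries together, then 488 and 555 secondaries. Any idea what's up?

My first suspicion is that the secondaries are seeing both primaries. Check the host species: if both are mouse or both rabbit, you'll get matching patterns. Use different hosts, directly labelled primaries, or subclass-specific secondaries for mouse monoclonals of different subclasses. Mouse and rat pairs need cross-adsorbed secondaries, and with a goat primary, use donkey secondaries and serum throughout.

Next is autofluorescence, which is strong in fixed myocardium and red blood cells and appears in both channels. Try 0.1% Sudan Black B in 70% ethanol for 10 to 20 minutes after staining, or instead move the weaker target to 647.

Bleed-through can also copy bright green into red, so image sequentially with narrower emission windows. If your transgene is fluorescent, it could contribute too. Heat retrieval often quenches GFP, but YFP and DsRed can survive and show in the 488 and 555 channels respectively. This varies between labs, so leave the reporter's channel free unless a retrieved, unstained section shows it's gone.

To separate these in one run, retrieve four sections. Give one no antibodies, one just the secondaries, and the others one primary each plus both secondaries. Image them at identical settings. Signal without antibodies means autofluorescence or reporter, and a nontransgenic sibling will tell you which. Signal added by secondaries alone means nonspecific binding. If one primary lights both channels, view red with only the 488 laser on: an undiminished pattern means bleed-through, while one needing its own laser means cross-reaction.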